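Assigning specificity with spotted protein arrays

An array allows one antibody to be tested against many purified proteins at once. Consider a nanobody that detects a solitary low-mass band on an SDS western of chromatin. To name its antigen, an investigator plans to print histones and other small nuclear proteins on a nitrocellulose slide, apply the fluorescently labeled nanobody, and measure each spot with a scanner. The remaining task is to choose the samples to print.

An array can reveal only those epitopes that its spots contain. Printing one polypeptide per spot omits every surface that requires two, and the earlier western does not justify that omission. A nanobody specific for the H2A–H2B heterodimer can produce a solitary band, apparently because the two histones migrate together and pair again once detergent is removed. On the slide, separate spots never meet.

Print H2A–H2B dimers, H3–H4 tetramers and nucleosomes next to their constituent histones, with the same quantity of a given histone in each spot. Where assembled pairs are unavailable, use equimolar mixtures. Verify retention with conventional histone antibodies, and measure background with an irrelevant nanobody.

A bright complex beside dark subunits suggests that binding requires both partners. Confirm this by ELISA, titrating complexes and subunits downward from about 10 µg/mL, and by overlay, in which an immobilized subunit receives soluble partner or buffer before washing and probing. Only the partner should restore signal.

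How often nanobodies behave this way is unknown. These tests also leave open whether the nanobody touches both chains or one chain shaped by the other.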